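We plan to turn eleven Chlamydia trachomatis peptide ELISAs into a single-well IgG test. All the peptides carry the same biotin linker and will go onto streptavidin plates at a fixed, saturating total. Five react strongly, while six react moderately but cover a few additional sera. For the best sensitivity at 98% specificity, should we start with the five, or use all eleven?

Best answer: Most people would worry that some peptides stick to plastic better than others, but your common biotin anchor takes care of that.

I would look at adding members while capacity stays constant. Each newcomer then takes something from those already there. The drug transporter OCT1 can export one compound more slowly when a second is supplied, possibly because the second gets inside and occupies the exit site.

Your fixed capacity is the well surface. Six moderate peptides would take over half of it, and could cost more positives than they bring. Mixtures typically read below a serum's best single peptide even with excess antigen, probably because antibodies left holding by one arm wash off. Strong peptides tolerate this much better than moderate ones.

Start with the five, each at one fifth of the total. Labs get conflicting results with small pools, so test yours against separate wells on the same sera, including weak reactors, with identical conjugate and substrate. Give each candidate mixture its own cutoff from negative sera. Admit a moderate peptide only if it gains more positives than it loses at 98% specificity.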